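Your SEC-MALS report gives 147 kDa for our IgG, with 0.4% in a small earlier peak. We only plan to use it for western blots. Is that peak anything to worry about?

No, that peak is nothing to worry about. A mass of 147 kDa is right for monomeric IgG, and a small earlier peak is most likely dimer or a trace of larger aggregate, which nearly every antibody prep contains. At 0.4%, yours is very clean, and it won't affect a western blot.

Use it as it is, with no further purification. If you haven't established a dilution yet, start at about 0.5 to 1 µg/mL. Keep a working aliquot at 4 °C and freeze the rest in small portions to avoid repeated thawing.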